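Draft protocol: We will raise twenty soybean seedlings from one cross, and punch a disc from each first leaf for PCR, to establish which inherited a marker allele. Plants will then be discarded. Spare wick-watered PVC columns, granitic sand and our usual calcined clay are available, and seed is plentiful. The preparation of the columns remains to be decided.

Comments: Using spare apparatus raises the question of whether the container will affect the plants. That matters whenever the result depends on how well they grow. Soybean in unlined columns of this kind becomes stunted and shallow-rooted, by an unknown mechanism, which compromises comparisons of shoot mass or drought response.

These seedlings may well be held back too. However, the allele each carries was fixed at fertilisation, and a small plant gives the same genotype as a large one. One early leaf disc is enough, so bare pipes will serve.

1. Fill the pipes directly with 60% sand and 40% clay by volume.
2. Saturate, drain for about four days, sow and cap until emergence.
3. Sample each first leaf into a labelled tube and run the PCR.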